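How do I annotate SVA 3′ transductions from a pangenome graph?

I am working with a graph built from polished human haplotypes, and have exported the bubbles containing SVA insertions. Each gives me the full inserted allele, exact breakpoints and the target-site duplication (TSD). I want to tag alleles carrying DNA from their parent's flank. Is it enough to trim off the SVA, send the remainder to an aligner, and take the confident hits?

That will undercount, because confident alignment effectively demands a long, unique match. Real transductions go down to around 9 bp, often consisting of the parental TSD alone, while long ones can also match relatives carrying the same flank.

Save whatever lies between the consensus end and the allele's own downstream TSD, other than poly(A) and isolated tail substitutions. Leave repeats unmasked.

For long remainders, request secondary alignments. Eliminate hits with a poly(A) tail after them, or bracketed together with an SVA by one TSD pair, as likely transduced copies. The true origin usually exists in chimpanzee too. Search your haplotypes for an SVA upstream whose TSD appears in the remainder, although a clear origin is sufficient.

For short remainders, pick possible parents by subfamily and shared variants, and export them with flanks. Align the full allele and tag it if the extra bases match straight after the parent's tail, TSD first. Otherwise, mark it unresolved.

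The error rate of short calls hasn't been measured. Expect N/4^k chance matches for N parents and k bases, and more if A-rich. Calibrate against unrelated SVA flanks, and show totals with and without these calls.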